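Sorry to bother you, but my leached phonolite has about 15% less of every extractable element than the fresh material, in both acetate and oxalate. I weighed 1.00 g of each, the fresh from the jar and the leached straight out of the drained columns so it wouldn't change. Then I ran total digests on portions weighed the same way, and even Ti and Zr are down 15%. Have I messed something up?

Almost certainly you have just weighed some water, and the data should be recoverable. Drained rock grains hold plenty of it, so your 1.00 g of leached material was probably about 0.85 g of rock. Ti and Zr are the giveaway, because they barely move during leaching, and weathering would not lower every element by the same proportion in three different procedures.

You can confirm and correct this without repeating the extractions:

1. Weigh 5 to 10 g of leached material, as wet as it was originally, into a tared dish. Do this in triplicate, and include the fresh rock too.
2. Dry at 105 °C overnight, cool in a desiccator and reweigh. Divide dry mass by wet mass, which I expect will give about 0.85 for the leached material and nearly 1.00 for the fresh.
3. Divide each result by its dry fraction. For example, 85 mg/kg becomes 100 mg/kg. The extra 0.15 mL of water makes little difference to a typical extractant volume.
4. Check that Ti and Zr now agree between fresh and leached. Correct each column separately if you can, since they will have drained differently.

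If the material has dried out since you weighed it, estimate the dry fraction from the leached to fresh ratio of Ti and Zr in the digests, and state that in your methods. Should the original moisture prove too low to explain the gap, rerun a few fresh and leached solutions side by side to look for a dilution or calibration difference.

After correction, the two materials will probably look very similar, which would mean that leaching has changed these pools little. Your leachates will be a more sensitive measure of weathering.

Extracting moist material was a reasonable choice, because drying can alter poorly crystalline phases. Next time, mix it well and weigh a separate moisture portion at the same moment, keeping the oven-dried material for total digests only.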